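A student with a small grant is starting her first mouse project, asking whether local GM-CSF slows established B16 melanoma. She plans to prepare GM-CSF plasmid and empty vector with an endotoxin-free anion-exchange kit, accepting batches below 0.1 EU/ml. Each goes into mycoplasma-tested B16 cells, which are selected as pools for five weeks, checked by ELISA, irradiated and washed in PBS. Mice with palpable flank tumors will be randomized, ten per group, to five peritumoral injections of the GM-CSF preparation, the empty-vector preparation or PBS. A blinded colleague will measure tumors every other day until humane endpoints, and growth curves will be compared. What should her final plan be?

Plasmid preparations can stimulate immunity through residual endotoxin and bacterial DNA, which would matter if they were injected directly. Here they only touch cells that then spend five weeks in selection and are washed before use. Carryover from batches already below 0.1 EU/ml should be negligible, so further purification or testing would buy little.

The injected cells do more than deliver cytokine. Once irradiated, they supply tumor antigens and inflammatory debris, along with a foreign selection marker and perhaps traces of serum protein. The empty-vector cells share all of these, however, and the PBS group shows their combined effect while matching the repeated needle injury. Selecting pools makes an oddity of one clone an unlikely explanation, and mycoplasma has been addressed. Irradiation might reduce secretion, but it ordinarily stops B16 division while leaving cells producing protein for days, and five injections renew the supply. The ELISA will reveal whether expression survived selection.

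GM-CSF itself can recruit suppressive myeloid cells or cause local swelling that adds to a caliper reading. Suppression would be a real part of the answer, while transient swelling is unlikely to dominate curves followed to humane endpoints. The likeliest disappointment is that established B16 grows too quickly for a modest effect to show with ten mice per group. That would limit what a negative result means, but the group size is reasonable for a first search for substantial slowing, especially with randomization and blinded measurement.

She should run the experiment as planned. The comparison of GM-CSF with empty-vector growth curves will show whether the cytokine, delivered by irradiated tumor cells, slows established tumors, and the PBS group will show what those cells do alone.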